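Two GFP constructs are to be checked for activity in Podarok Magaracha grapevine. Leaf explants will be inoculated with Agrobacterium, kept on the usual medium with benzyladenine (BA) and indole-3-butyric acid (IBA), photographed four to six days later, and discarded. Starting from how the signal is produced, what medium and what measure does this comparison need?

Keep the usual BA and IBA medium. Early fluorescence requires only that DNA enter leaf cells and be expressed, which this medium supports. The measure follows directly: divide fluorescent explants by explants inoculated.

A transgenic plant additionally requires shoot formation under selection. That is where IBA fails this cultivar on kanamycin, leaving marker-positive callus, and where about 0.4 mg/L indole-3-acetic acid should replace it.

Your explants are discarded by day six, so shoot formation never enters the measurement. Plate both constructs as planned and photograph them on the same day.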